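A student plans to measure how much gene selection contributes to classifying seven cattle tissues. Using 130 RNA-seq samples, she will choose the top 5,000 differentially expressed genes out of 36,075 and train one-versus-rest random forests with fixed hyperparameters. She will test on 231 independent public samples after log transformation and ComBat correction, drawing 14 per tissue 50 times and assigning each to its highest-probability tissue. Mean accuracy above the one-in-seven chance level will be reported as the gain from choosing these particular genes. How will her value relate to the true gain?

A random forest does its own feature selection, choosing the most useful gene from a random subset at each split. Tissues differ at thousands of genes, many carrying redundant information. A random panel of 5,000 out of 36,075 would contain about 14% of all tissue markers, including roughly 700 of the student's own top genes. That is ample for distinguishing most tissues, so random panels should score far above one in seven and probably close to her selected panel.

Her value will therefore greatly overestimate the gain from selection. One in seven is the accuracy with no information at all, so subtracting it credits gene choice with everything the expression data and classifier achieve. For illustration, if her panel scored 95% and random panels 92%, she would report about 81 percentage points when the true gain was 3.

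She should run many random 5,000-gene panels through the same processing, training and test draws, and report her panel's accuracy minus their mean. That difference may be near zero, with any benefit concentrated among closely related tissues.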